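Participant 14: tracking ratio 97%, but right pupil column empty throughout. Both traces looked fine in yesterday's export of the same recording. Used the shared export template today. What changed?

Most likely the shared template has different eye or channel settings from yesterday's export. Both traces were there yesterday, so the right pupil data should still be in the recording. The 97% tracking ratio describes the recording and says little about which fields get exported.

I'll re-export Participant 14 without the template, explicitly selecting both eyes and the same pupil measure as yesterday. If the right trace returns, I'll compare the settings and file headers. The template may be set to left eye only, or request a right pupil field this recording doesn't contain, such as millimetres instead of pixels.

If the column still looks empty, I'll open the file in a text editor. Values visible there would mean an import problem, probably a changed delimiter, decimal separator or column name, which I can fix in the import settings. If they're absent there too, I'll check that I selected the original recording, then reload a copy into a fresh project. Yesterday's export is my fallback, so I mustn't overwrite it.

Once it works, I'll save my own dated template and check everyone else exported with the shared one. A script that averages both eyes while ignoring missing values could have silently used only the left.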